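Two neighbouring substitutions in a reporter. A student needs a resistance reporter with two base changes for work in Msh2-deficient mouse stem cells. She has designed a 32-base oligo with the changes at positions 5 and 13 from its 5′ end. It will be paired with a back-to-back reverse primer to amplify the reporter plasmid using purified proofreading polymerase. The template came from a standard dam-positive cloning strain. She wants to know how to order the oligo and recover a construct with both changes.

An outer substitution is at risk when a single-stranded oligo edits a chromosome directly inside mismatch-repair-deficient mammalian cells. There, an endonuclease apparently removes the 5′ arm after annealing, and three phosphorothioate linkages immediately 3′ of the outer change help to preserve it.

This oligo, however, is a PCR primer. It is extended in a tube by a purified enzyme, and later cycles copy both substitutions into the opposite strand. The stem cells will meet only a finished plasmid. Ordinary phosphodiester DNA is therefore the right choice, and the usual procedure applies.

1. Order both primers with unmodified backbones. Check that their 5′ ends abut on the plasmid, so that circularisation neither adds nor removes bases.
2. Amplify about 1 to 10 ng of plasmid for 25 cycles. Base the annealing temperature on the matching portions of the primers, and use the supplier's extension time for the whole plasmid.
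3. Run a little product on a gel and confirm a single band of the expected length.
4. Digest with DpnI, which cuts the methylated parental plasmid and spares the new DNA. Then purify the product.
5. Phosphorylate the ends with T4 polynucleotide kinase in the presence of ATP, and circularise with T4 DNA ligase.
6. Transform competent E. coli and plate on the plasmid's antibiotic. Include a no-ligase control to reveal background from surviving template.
7. Prepare plasmid from three or four colonies and sequence the reporter, including the junction, where truncated primers can leave small deletions.
8. Expand a verified clone for transfection.

The two changes should normally appear together. If a clone has neither, suspect leftover template and improve the DpnI digestion. If bases are missing at the junction, choose another clone or order purified primers.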